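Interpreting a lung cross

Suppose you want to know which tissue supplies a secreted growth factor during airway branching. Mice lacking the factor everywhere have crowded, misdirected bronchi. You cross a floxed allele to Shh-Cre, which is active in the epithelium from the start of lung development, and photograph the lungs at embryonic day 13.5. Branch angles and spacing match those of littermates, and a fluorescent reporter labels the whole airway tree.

This result leaves the epithelial role open. An early driver may delete incompletely, and spared cells can supply their neighbors. The reporter shows recombination only at its own locus. Measure loss of the floxed exon in epithelium during branching, and repeat with an independent driver such as Sox9-Cre, checking for activity outside the epithelium. Even a later driver can reveal a missed defect, although results vary between laboratories, so test your own pairing. Until loss is shown to be nearly complete, write: "No defect was detected in this genotype at day 13.5; an epithelial requirement is not excluded."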